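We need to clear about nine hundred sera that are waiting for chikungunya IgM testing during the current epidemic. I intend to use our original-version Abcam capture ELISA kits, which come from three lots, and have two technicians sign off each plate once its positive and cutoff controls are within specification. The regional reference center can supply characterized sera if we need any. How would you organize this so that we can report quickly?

Ask the reference center for those sera today, because your sign-off rule is unsafe with this kit. Some lots have too little detection antibody activity and read essentially all true positives as negative. The controls pass regardless, since they need neither antigen nor detection antibody. My bet is that they are biotinylated IgM, which would stick to the capture antibody and pick up streptavidin directly.

First, and above all, reserve wells on every plate for a confirmed chikungunya IgM serum. My first try would be a weak one that comes up positive time after time. If it fails to read positive, that plate's negatives stay in the laboratory and are repeated with a different lot or assay.

Second, screen all three lots before you touch the backlog. I'd go with ten known sera, one negative and nine positives running from faint to strong. That won't give you a sensitivity figure, but you need the spread, because an assay can find your run control and still miss more than half the cases. Repeat the screen whenever a lot or component changes.

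Third, let your technicians see what the kit controls test. Have them run the controls and a weak positive with the full set of reagents, without antigen, and without detection antibody. Controls that keep their color while the serum loses it cannot report on the reagent you left out.

Fourth, if one lot fails and another works, I'd look for the fault by moving reagents from the good lot into the bad one singly, watching for the serum's signal to return. Meanwhile, keep testing with the good lot. If you need more stock, the revised kit detects known positives consistently, and it gets the same entry screen.

Have your technicians sign off negatives only from screened lots, on plates where the kit controls and the reference serum both pass.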